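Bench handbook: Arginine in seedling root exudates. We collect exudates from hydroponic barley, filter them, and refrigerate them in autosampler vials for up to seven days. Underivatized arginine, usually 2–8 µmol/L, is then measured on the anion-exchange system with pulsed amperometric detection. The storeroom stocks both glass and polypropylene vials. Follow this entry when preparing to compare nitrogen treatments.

1. Choose polypropylene for exudates, standards, and blanks. Although adsorption seems the likelier worry, unwashed glass adds signal that co-elutes with weakly retained arginine.
2. Run water from each vial type immediately and after seven refrigerated days. The glass peak grows, potentially to a few micromoles per liter, so fresh blanks understate it.
3. Read the stored blank as apparent arginine, b, because this effect is poorly characterized across suppliers.
4. Require true in-vial concentrations, C, above 20b. This keeps the bias, approximately 100 × b/C percent, below 5%.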